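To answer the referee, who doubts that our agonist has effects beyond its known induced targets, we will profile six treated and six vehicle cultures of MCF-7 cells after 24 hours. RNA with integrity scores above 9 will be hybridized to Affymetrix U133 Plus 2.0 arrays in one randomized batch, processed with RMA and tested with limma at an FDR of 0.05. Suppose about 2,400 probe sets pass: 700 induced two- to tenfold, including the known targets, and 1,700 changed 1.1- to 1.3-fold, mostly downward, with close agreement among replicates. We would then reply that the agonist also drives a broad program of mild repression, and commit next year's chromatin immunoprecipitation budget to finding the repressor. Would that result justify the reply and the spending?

Let us first ask whether the 1,700 small changes could be noise. An FDR of 0.05 suggests roughly 120 false calls among 2,400, and six cultures per group can resolve small shifts, so chance is a poor explanation. Degraded RNA and batch effects are also unlikely, given the integrity scores and the single randomized batch.

Next we should ask what the processing does to a lopsided response. RMA includes quantile normalization, which forces every array to have the same intensity distribution. When 700 probe sets rise two- to tenfold, their probes overtake unchanged ones, which drop in rank and are assigned lower values. That happens in every treated array, so close replication cannot exclude it, and limma can call it significant. Are 700 enough, out of about 54,000? Across most of the range the displacement should be slight, but among bright probes, where ranks are widely spaced in intensity, it could plausibly reach the lower part of our 1.1- to 1.3-fold range. Hybridizing equal amounts of material pushes the same way if the induced transcripts are abundant. We cannot say that this explains all 1,700, but small, consistent, mostly downward changes opposite a strong induction are just what it would produce.

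Even if the decreases are real, would they point to a repressor? After 24 hours they could reflect altered growth, RNA turnover or competition for coactivators, none of which gives us a repressor to immunoprecipitate. Meanwhile, the referee only doubts that there are effects beyond the known targets. Any new genes among the 700 address that directly, with changes too large for normalization to explain.

So we can be confident that this result alone justifies neither the repression claim nor the spending, although real repression remains possible. We should reply with the strongly induced new targets, if there are any, and hold the budget. Before reconsidering, we should renormalize the raw files with the induced probes excluded from the fit and, if the decreases persist, test a handful by digital PCR in fresh cultures with spike-in RNA added per cell.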